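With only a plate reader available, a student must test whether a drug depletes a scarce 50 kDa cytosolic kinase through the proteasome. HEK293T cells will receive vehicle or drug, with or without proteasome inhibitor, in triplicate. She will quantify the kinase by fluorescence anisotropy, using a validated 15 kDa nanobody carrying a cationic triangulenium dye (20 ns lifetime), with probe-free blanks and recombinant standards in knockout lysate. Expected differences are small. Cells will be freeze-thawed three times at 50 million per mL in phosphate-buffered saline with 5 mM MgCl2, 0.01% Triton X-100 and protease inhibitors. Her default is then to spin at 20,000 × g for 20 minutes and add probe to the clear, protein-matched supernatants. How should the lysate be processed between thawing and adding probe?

Anisotropy reports how far the dye rotates while excited, so anything that slows the probe reads as kinase. Rotational correlation times should be roughly 6 ns for free nanobody and 26 ns for the complex. With a 20 ns lifetime, these give about 23% and 57% of the limiting anisotropy, a useful window. However, probe attached to something very large approaches 100%, so each such molecule counts like two or more bound to kinase.

The spin removes debris, probe-free blanks correct background fluorescence, and 0.01% Triton is around or below its micelle threshold. The question is what large material stays in a clear supernatant.

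At 10 to 20 pg of RNA per cell, this lysate could contain 0.5 to 1 mg/mL, or millimolar nucleotide. Much is in ribosomes, which magnesium stabilises and this spin largely leaves suspended. A flat, cationic dye can associate with nucleic acid through charge and stacking. Saline weakens that attraction, but the excess over probe is enormous, and nanobody specificity does not constrain the dye.

Knockout standards would correct a constant contribution. Yet drug treatment and proteasome inhibition can alter RNA content and ribosome state, which protein matching does not equalise. Blanks contain no probe and cannot reveal binding. Even a modest shift could therefore mimic or conceal the small expected difference.

Ultracentrifugation would leave smaller RNAs, while dilution would sacrifice scarce kinase. Digestion removes the large nucleic acids, and the magnesium it needs is already present.

The thawed lysate should therefore be treated with a salt-tolerant DNA- and RNA-degrading nuclease, for about 30 minutes at cool room temperature without EDTA, then spun as planned and protein-matched before probe is added. Standards should be processed identically. Because phosphate can slow digestion, the dose should be set once in knockout lysate, increasing it until probe anisotropy stops falling.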